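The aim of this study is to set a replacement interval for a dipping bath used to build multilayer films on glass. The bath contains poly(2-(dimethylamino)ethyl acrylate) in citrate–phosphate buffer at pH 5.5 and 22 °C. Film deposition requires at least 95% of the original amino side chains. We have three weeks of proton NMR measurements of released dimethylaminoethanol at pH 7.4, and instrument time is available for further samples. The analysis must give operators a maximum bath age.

Rates will be measured at pH 5.5, because mild acid protects this polymer far less than tenfold per pH unit, and long-term averages conceal its fast initial hydrolysis. We will measure the released fraction x and pH immediately, repeatedly on day one, and daily for a week. Fitting −ln(1 − x) against time will give slopes k1 and k2, meeting at t1. With B = −ln(0.95), less existing hydrolysis, maximum age will be B/k1 if B ≤ k1·t1, and otherwise t1 + (B − k1·t1)/k2. We will use upper confidence bounds on the rates and verify the expiry, probably days, with another bath.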